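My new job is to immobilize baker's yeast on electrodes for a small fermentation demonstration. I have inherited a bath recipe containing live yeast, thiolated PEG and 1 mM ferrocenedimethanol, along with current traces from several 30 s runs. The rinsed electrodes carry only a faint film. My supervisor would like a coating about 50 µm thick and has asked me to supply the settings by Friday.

A quick extrapolation to longer runs would wrongly assume that more charge means more gel. Cells probably consume oxidized mediator, and time helps little until supply outruns them. With E. coli, the trouble lies below about 2 mM, but I cannot assume that number for yeast. I will keep the yeast present, start at 5 mM, and cover 0.5–5 mM for 10–120 s. For each concentration, I will plot rinsed thickness against Q = ∫I dt. A curve that stays near zero calls for more mediator. I will adjust time only at a concentration comfortably within the range where gel grows.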